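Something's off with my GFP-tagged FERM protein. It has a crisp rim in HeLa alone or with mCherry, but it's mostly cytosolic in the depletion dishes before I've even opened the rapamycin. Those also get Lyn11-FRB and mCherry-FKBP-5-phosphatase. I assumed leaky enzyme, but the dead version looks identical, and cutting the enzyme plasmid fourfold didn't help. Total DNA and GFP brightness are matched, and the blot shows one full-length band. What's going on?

I suspect Lyn11-FRB, since it's in every affected dish and you haven't varied it. The anchor alone can reduce a peripheral protein's membrane localization, though the mechanism is unclear. Fix this first, since normalizing to baseline would hide how little is left to release.

1. Transfect FERM alone, with anchor alone and with enzyme alone, matching DNA with empty vector. Compare unnormalized membrane to cytosol ratios. Losing the rim with anchor alone identifies the culprit.
2. If so, cut the anchor plasmid three- and tenfold. Look for a dose that preserves the rim but still releases a PH reporter with rapamycin in separate dishes. Failing that, test another anchor, such as FRB with the H-Ras tail, or express active versus inactive 5-phosphatase IV overnight, which needs no anchor.
3. If only the combination loses the rim, suspect rapamycin carryover and use fresh medium and disposable dishes.

Image the controls in the same dishes and medium, since confluence and serum withdrawal can also change the rim.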